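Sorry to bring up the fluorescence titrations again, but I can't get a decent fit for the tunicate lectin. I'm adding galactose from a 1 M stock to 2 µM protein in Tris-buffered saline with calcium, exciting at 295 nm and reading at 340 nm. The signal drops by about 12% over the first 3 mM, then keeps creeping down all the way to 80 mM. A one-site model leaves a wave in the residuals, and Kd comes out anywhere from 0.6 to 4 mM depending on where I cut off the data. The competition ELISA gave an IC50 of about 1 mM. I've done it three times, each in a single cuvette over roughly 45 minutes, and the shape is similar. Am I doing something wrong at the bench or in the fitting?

You most likely have real binding with a Kd around 1 mM or a little below, plus a sloping baseline that the one-site model is trying to fit as binding. That would explain both the wave and the dependence on cutoff.

There are three likely contributors to the slope:

- Dilution comes first, unless you already correct for it. Reaching 80 mM from a 1 M stock dilutes the protein by 8%, which rivals your binding signal. Multiply each blank-subtracted reading by the current volume divided by the starting volume, or include 2 µM protein in the stock.
- Photobleaching or adsorption can lower the signal over 45 minutes. Close the shutter between readings, narrow the excitation slit to about 2 nm and mix gently. If the loss continues in the dark, try 0.005% Tween 20.
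- Warming lowers tryptophan fluorescence, often by 1% or more per degree. Thermostat the holder and equilibrate for ten minutes.

Correct your existing data for dilution first, as that may be all you need. If a slope remains, do a mock titration with buffer, using identical volumes and timing. Any fall beyond dilution is drift, and dividing your uncorrected titration by this normalised trace removes both effects. If the extra slope appears only with galactose, titrate N-acetyltryptophanamide to check for nonspecific effects, and check the stock's absorbance at 295 nm for impurities.

For the next run, use 12 to 15 points from 0.05 to 15 mM, with most below 3 mM. Make 50 mM and 500 mM stocks in the same calcium buffer the day before, so the anomers equilibrate. Fit one site with the starting signal and amplitude floating, adding a linear term only if the controls justify it. Kd should then barely move between cutoffs of 5 and 15 mM.

If drift persists, prepare a separate sample for each concentration at constant protein and read each once. I'd only consider a second site if the corrected tail itself saturates.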